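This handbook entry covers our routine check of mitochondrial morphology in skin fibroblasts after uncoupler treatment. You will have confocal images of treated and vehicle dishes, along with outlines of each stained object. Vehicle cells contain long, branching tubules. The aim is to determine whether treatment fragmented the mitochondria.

Most people would first compare form factors, and that is appropriate here.

1. Look at the vehicle cells, because the baseline determines the reading. Budding can raise the score when mitochondria begin as round dots, but these begin as tubules.
2. Calculate perimeter²/(4π × area) for each object, using identical processing so that dishes are comparable.
3. Compare averages across independent cultures, since objects within a dish are not independent replicates.
4. Read a decrease as fragmentation, because breaking long tubules produces rounder pieces.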